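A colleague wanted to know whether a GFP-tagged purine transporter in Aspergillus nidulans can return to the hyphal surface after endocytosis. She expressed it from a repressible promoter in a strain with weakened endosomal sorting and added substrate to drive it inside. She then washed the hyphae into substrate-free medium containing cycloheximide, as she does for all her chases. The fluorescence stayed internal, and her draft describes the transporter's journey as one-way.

The cycloheximide in the recovery medium is what needs attention. In budding yeast, this drug prevents detectable recycling of the uracil permease Fur4, even in a sorting mutant that normally returns it within an hour. That evidence is narrow and may not carry over to another fungus or cargo, but it means her images cannot establish a one-way route.

She should limit synthesis by repressing the promoter, allow time for protein already made to reach the surface, and then internalize it as before. At washout, she should divide the hyphae between media with and without cycloheximide, keeping repression in both. Images and labeled substrate uptake at about 3, 10, 30 and 60 minutes are a reasonable start, with activity expressed as a percentage of uptake before internalization.

Provided the shutoff is tight, recovery only without the drug would indicate recycling that her chase had concealed. It would not prove that recycling needs a newly made protein. If neither sample recovers, she can report that she detected no recycling under these conditions.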